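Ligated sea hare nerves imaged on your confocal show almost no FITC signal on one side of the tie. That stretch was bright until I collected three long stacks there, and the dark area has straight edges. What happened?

You almost certainly photobleached it. FITC fades quickly, each optical section exposes the tissue above and below it too, and the straight edges are the boundary of your scan field. Zoom out briefly to check that the dark patch matches the area you scanned.

The signal won't recover, so use your earliest images or an unscanned nerve to compare the two sides. Restaining may restore something to look at, but not trustworthy intensities.

Next time, use Alexa Fluor 488 and an antifade mountant, buffered to about pH 8.5 if you keep FITC. Find the tie in transmitted light, start around 1% laser power, and use fewer slices with minimal averaging. Take a quick, low magnification image spanning both sides first, so that your comparison is safe before the long stacks.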